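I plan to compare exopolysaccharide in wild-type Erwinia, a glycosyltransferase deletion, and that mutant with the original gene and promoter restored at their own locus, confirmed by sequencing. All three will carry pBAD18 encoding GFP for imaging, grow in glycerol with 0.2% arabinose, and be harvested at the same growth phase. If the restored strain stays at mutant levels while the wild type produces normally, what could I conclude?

Most people would ask about unequal growth, but your matched harvests cover that.

What caught my eye was rescue being judged in the presence of an inducible multicopy plasmid. Weak background expression from many copies can amount to a full supply. When pBAD18 drives a glycosyltransferase, uninduced cells can be rescued already, while induction can, for unknown reasons, mimic the deletion.

That requires the plasmid to control the enzyme, though, and yours controls only GFP. Your transferase has its normal copy number and promoter, your negative control physically lacks it, and all three strains share the marker and sugar.

Take the result at face value. If repairing the locus doesn't restore production, the deletion alone doesn't explain the defect, and you should look for a second change in that strain.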